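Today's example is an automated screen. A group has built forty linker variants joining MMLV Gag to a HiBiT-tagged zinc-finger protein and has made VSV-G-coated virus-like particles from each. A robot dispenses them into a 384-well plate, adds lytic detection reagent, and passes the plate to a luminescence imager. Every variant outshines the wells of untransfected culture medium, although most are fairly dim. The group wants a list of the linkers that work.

Notice that only the test wells contain particles. Even tag-free MMLV/VSV-G particles can glow in lytic HiBiT reagent, so the dim variants may merely be reporting particle yield. Add about three independent, identically processed untagged preparations to the plate, and measure p30 capsid in every sample. Using buffer-corrected readings in the linear range, subtract from each variant the untagged signal scaled to that variant's p30. Count a hit only when the remainder exceeds three standard deviations of the untagged preparations at that input. List the others as undetected above particle background.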